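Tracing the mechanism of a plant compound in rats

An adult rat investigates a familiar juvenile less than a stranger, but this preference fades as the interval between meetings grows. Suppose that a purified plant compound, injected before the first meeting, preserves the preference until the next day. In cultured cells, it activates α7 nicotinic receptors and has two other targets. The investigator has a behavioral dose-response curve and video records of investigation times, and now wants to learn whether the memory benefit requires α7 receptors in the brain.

Choose an antagonist by the fraction of brain receptors it occupies. The customary choice, injected methyllycaconitine (MLA), enters the brain poorly. In mice, 10 mg/kg may occupy only about a sixth of the receptors.

Under simple competition, blocking a fraction f raises the required agonist concentration by 1/(1 − f). Blocking a sixth gives a 1.2-fold shift, whereas blocking 98% gives a 50-fold shift. Because some agonists aid memory at very low occupancy, an effect that survives MLA is inconclusive.

1. Select a blocker that enters the brain. NS-6740 desensitizes α7 with minimal channel opening and can approach saturation in mice at 10 mg/kg subcutaneously.

2. Confirm in vitro that it inhibits the plant compound's α7 currents, and test it against the other two targets. It also inhibits 5-HT3A at micromolar concentrations.

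3. Measure occupancy in about four separate rats per dose, including vehicle, with the behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract nonspecific binding defined with excess MLA.

4. Calculate percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Check several incubation times, since dissociation lowers the estimate.

5. Give a nearly saturating dose before a low, reliably effective dose of the plant compound. Start with the blocker 10 minutes before the compound and 40 minutes before the first meeting.

6. Verify that the blocker alone alters neither recognition nor investigation, and that it blocks a known α7 agonist on this schedule.

Loss of the benefit supports α7 involvement. Persistence argues against it only with verified brain blockade. NS-6740 may spare signaling that needs no channel opening, so knockouts provide an independent check.

The low MLA estimate rests on thin evidence, and laboratories report mixed results, including informative cases of successful blockade. Add an MLA group at step 3 to learn what holds in your rats.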